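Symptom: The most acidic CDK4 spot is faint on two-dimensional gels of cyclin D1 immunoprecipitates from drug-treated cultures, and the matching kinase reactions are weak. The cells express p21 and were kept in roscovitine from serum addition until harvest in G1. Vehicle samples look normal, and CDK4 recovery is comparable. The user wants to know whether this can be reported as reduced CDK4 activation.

Diagnosis: This is the expected result, and it can be read at face value. Cyclin and p21 precipitates are known to disagree after brief palbociclib treatment, when active CDK4 is thought to remain in p21-free complexes and the washed cyclin beads show no decrease. These cultures received roscovitine throughout stimulation. Sustained CDK2 inhibition in p21-expressing cells lowers T172 phosphorylation in the cyclin-bound pool as well, so the cyclin D1 precipitate is a suitable readout.

Action: Measure all CDK4 spots on unsaturated exposures. Divide the most acidic spot, which is the T172-phosphorylated form, by their sum. Divide the kinase signal by the amount of CDK4 in the precipitate. Compare each ratio with its vehicle control in independent repeats, and state the recovery. No change of antibody or p21 depletion is needed.

Reporting: Say that roscovitine reduced activation of cyclin D1-associated CDK4. Do not describe this as direct inhibition of CDK4, since the assay shows the activation state that the enzyme had reached in the cells.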